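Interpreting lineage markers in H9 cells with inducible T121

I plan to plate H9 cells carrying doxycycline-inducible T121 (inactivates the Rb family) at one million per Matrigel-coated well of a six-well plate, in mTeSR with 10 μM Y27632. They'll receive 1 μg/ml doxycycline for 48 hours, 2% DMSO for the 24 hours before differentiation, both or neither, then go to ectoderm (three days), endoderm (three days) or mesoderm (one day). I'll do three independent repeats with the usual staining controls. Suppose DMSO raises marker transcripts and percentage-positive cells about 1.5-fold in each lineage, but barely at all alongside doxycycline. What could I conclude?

Pluripotent cells have a short G1, the phase in which they respond best to differentiation signals. DMSO is thought to help by favouring active, hypophosphorylated Rb and lengthening G1. T121 binds Rb, p107 and p130 and releases E2F, so inducing it tests whether DMSO needs that family. Your four conditions let you compare DMSO with no treatment, and DMSO plus doxycycline with doxycycline alone.

Either pretreatment could alter survival or density, so it is worth asking whether that could produce the pattern. To raise the positive fraction 1.5-fold by killing alone, DMSO would have to remove at least a third of the cells, all of them ones that would have failed to differentiate, whichever lineage followed. That is implausible for a day at 2%. A modest density shift is more likely, but these cultures start dense and the three protocols respond differently to crowding, so a similar gain in all three is hard to explain that way. Any general cost of doxycycline or T121 is shared by both arms of the second comparison.

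You could conclude that DMSO pretreatment improves early differentiation into all three germ layers, and that T121 induction largely removes the benefit, supporting a requirement for Rb family function. Agreement between transcripts and staining indicates that more cells acquire the markers. Report the DMSO fold change with and without doxycycline and test their interaction across the repeats. The conclusion applies to the family collectively, since T121 inhibits all three members.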